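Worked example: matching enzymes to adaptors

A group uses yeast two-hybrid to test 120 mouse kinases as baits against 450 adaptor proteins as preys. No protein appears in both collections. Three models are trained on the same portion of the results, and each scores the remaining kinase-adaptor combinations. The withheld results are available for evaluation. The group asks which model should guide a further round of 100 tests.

The natural first move is to rank each model's candidates and calculate precision among the top 100. Here that is the right move.

It would mislead if the candidates included proteins paired with themselves. Such pairs are positive far more often than others, so a model that favors them can excel in validation, and even in new assays, without finding partners. One would then count self-pairs in each list and compare the models separately on self-pairs and other pairs. In this screen, however, the baits and preys are disjoint. Every candidate and every withheld positive joins two different proteins, and there is nothing to mask.

Proceed by excluding training pairs, sorting the withheld combinations by score, and dividing the number of positives in the top 100 by 100. Compute the area under the precision-recall curve as well. As usual, compare with a baseline that multiplies the two proteins' numbers of training interactions, since well-connected proteins can flatter a model. Choose the strongest model and test its leading unconfirmed pairs beside positive and random reference pairs.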